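Anyone profiling plant digests with antibodies would assume that brief boiling merely stops the enzyme. Yet it can erase much of the signal from certain soluble cell wall sugars, probably because attached proteins precipitate. Identically boiled controls reveal nothing.

Parasitologists likewise trust frozen spores that still infect their usual nematode host. Those spores can nevertheless fail in a barely susceptible species, probably because storage weakens them. In both cases, conventional handling removes one property from material that seems sound.

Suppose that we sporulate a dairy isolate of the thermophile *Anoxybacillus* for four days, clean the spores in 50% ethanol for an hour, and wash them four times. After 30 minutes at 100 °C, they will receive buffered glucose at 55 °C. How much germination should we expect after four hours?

Here too, processing precedes a delicate test, and the glucose response could vanish like the antibody signal. In the related *Geobacillus* and *Parageobacillus*, either ethanol or heat activates spores, but ethanol followed by heat leaves germination at 5% or less. Suspect a falsely low result, although this is unestablished for *Anoxybacillus*. Unlike the digest, these spores may need one treatment, so test before choosing.

1. Split three independent, water-washed preparations into untreated, ethanol-only, heat-only and ethanol-then-heat portions.
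2. Incubate at 55 °C with and without 100 mM glucose.
3. Score 100–150 spores by phase contrast at zero and four hours.
4. Adopt a single treatment that gives a response.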